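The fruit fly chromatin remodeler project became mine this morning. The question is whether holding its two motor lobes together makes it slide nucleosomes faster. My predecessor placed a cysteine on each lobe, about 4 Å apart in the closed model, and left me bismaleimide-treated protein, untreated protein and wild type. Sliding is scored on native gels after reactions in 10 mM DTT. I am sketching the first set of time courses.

That spacing worries me. The two cysteines could bond directly and hold the lobes together, even in 10 mM DTT. I'll schedule early time points for the untreated protein on the assumption that it behaves like the crosslinked one. Matching curves would not show that closure is irrelevant.

To get a remodeler that really opens, I'll give all three proteins fresh DTT at 0, 10, 25, 50, 100 and 150 mM. The chemical bridge will survive, so that sample and wild type will reveal any general harm to sliding. Slowing unique to the untreated mutant would implicate a disulfide. I shouldn't stop early, since release might only begin beyond 50 mM. That estimate is borrowed from a single helicase and may not transfer.

I'll plot the untreated rate over the crosslinked rate and take the least DTT and incubation time that reach a low plateau. Both sliding reactions must stay at that concentration, because desalting could relock the lobes. Finally, I'll acid-quench aliquots, alkylate them in denaturant and compare them with oxidized and reduced standards on a nonreducing gel.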